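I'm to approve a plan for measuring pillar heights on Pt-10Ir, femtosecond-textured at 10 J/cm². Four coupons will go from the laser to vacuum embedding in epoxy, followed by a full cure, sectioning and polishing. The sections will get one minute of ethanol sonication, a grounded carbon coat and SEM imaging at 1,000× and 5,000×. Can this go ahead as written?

Charging under the beam is the first thing people will ask about, and the grounded coat answers it. I'm more interested in the rough cleaning ahead of the first image. Steps like that can pluck off exposed features and leave me believing that they never formed.

This alloy is a known case. With free-standing pillars made at this fluence, a minute in the bath can cost pieces of 5–10 µm, along with charge storage and capacitance, though everything looks whole. For a bare electrode I'd choose CO₂ snow, which takes less.

But that breakage needs unsupported projections standing in the liquid. By the time these samples reach the bath, cured resin surrounds the texture, and the ethanol meets a flat, polished section. Nothing sticks out to be snapped off. I'll approve the plan, with its minute of sonication to clear the polishing grit.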